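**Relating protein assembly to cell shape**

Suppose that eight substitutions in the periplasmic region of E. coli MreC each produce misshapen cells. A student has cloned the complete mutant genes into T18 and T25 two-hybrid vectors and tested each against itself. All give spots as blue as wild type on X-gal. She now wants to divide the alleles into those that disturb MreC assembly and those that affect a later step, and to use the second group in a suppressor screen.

Every one of these fusions still carries its membrane anchor. Anchored proteins can give a full signal despite weakened periplasmic contacts, perhaps because the membrane concentrates them or other proteins connect them. Classifying the alleles now could therefore send assembly mutants into the wrong screen.

First repeat the test with the periplasmic region expressed in the cytoplasm. The MreC helix occupies residues 14–35, so clone residues 33–367, without a signal peptide, behind both T18 and T25. Introduce each substitution into both plasmids. Spot overnight at 30°C on 40 µg/mL X-gal and 100 µM IPTG, requiring a strong wild-type signal over empty vectors.

An allele that loses color while remaining intact on an immunoblot belongs provisionally in the assembly group, whatever its full-length result. Those that stay blue are the better candidates for a later step.

Because this approach has only narrow, qualitative support, check members of both groups by cysteine crosslinking of full-length MreC in cells. Assess activity separately, since weakened self-interaction can accompany either activation or inactivation.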